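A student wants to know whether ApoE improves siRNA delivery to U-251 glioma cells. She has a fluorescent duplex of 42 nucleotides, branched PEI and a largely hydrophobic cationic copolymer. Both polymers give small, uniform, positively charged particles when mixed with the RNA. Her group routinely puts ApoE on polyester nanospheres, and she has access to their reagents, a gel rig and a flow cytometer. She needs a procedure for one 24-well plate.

Her particles form by electrostatic attraction and have no solid core. The polysorbate 80 precoat customary for nanospheres can remove nearly all uptake of such polyplexes, possibly because they disassemble in medium, although that mechanism is unconfirmed.

Consider how each measurement arises. Size and charge describe particles in buffer, and a gel reports the protein that pellets with them. Neither involves a cell, so an inactive precoated batch can look normal and even carry extra ApoE. Lowering the surfactant dose can itself destabilize PEI complexes. It follows that she should omit it and let cells decide.

1. Each nucleotide contributes about one phosphate, and N/P sets the protonatable units per phosphate. Polymer mass in pg is therefore pmol siRNA × nucleotides per duplex × N/P × mass per protonatable unit. One PEI well needs 50 × 42 × 7 × 43, or about 0.63 µg. The copolymer needs its own unit mass and ratio.
2. Particles must exist before coating, so add polymer to siRNA in 10 mM HEPES, pH 7.2, and leave for 30 minutes.
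3. Bring ApoE to 12.5 µg/mL for one hour at room temperature, later titrating this provisional amount against uptake.
4. Dose 50 pmol per well for 24 hours in serum-free medium. Free siRNA defines the floor, and volume-matched uncoated polyplexes define the baseline.
5. Cytometer signal sums internal and surface dye, so quench the latter with trypan blue. Measure knockdown in parallel.
6. To assess binding, pellet a separate batch twice at 12,500 g for 10 minutes and run SDS-PAGE against an ApoE standard.

Retention now depends on the polymer itself. She can expect a small uptake gain with PEI and perhaps half again as much uptake with the copolymer. These expectations rest on little evidence, and claiming receptor involvement would require a competitor such as receptor-associated protein.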